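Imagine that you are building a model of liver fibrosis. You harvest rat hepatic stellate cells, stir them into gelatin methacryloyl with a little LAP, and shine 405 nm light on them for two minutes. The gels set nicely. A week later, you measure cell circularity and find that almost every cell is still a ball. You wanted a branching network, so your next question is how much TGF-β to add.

Before you reach for a growth factor, do a live/dead stain, because no amount of TGF-β will wake a dead cell. Pancreatic stellate cells can tolerate LAP, and tolerate violet light, yet die when given modest amounts of both. We suspect the radicals that link the polymer. Whether your liver cells share that weakness is something you must test, so expose them without gel to neither, each alone, and both.

Suppose the pair does kill them. Could you pour antioxidant into the mixture? You might then quench the very reaction that makes your gel. The trick is to get it into the cells beforehand. While they are still in the flask, feed them medium with 5 mM N-acetylcysteine, from a neutral stock, for two hours at 37 °C. It scavenges radicals and helps them make glutathione. Wash three times in PBS, lift the cells, and embed without delay.

Cast some gels without pretreatment too. In pancreatic cells, you would expect some deaths anyway, but star-shaped, connected survivors by day seven. Look for that improvement in yours before deciding they need stimulation.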